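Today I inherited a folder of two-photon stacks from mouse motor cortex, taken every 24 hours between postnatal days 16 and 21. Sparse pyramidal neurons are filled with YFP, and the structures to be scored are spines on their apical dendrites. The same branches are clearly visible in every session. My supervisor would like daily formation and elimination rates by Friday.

Matching structures across days is the standard approach, and it fails when they relocate, because one survivor becomes a loss and a gain. That would worry me with developing presynaptic puncta, which can travel within minutes even when large. These are spines, though, and they stay attached at their sites on the dendrite while changing shape.

I will therefore match them as usual, using branch points as landmarks. For each interval, I will divide the new spines and the lost spines separately by the earlier session's total, then summarize by mouse.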